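A lead acetate strip is used to sort cattle isolates of Campylobacter fetus into two types, by blackening when a culture makes hydrogen sulfide. At the standard three-day reading, slow producers have not yet darkened it and are assigned to the wrong type. Reading again at five days catches most of them.

A DNA label is used to find heart muscle cells copying their genomes after a mouse's coronary artery is tied. For unknown reasons, this activity can peak late in the second week, so labelling in the first finds almost nothing. Both methods return a false negative when the observer finishes before the subject does.

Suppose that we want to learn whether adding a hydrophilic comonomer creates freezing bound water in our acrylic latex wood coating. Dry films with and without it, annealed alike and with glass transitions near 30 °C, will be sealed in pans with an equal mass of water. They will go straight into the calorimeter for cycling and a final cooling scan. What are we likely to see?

The cold peak corresponds to the blackened strip or labelled nucleus, and we would be seeking it within hours of first wetting. Both films may well lack it, probably because water penetrates too slowly, and total bound water could fall short by 15–50%. We might then declare that the comonomer makes no difference to freezing bound water.

The heart's response fades again, so it needs a well-placed window. Water uptake builds, so our films need a long enough wait, which means about a week of immersion before loading, even when the run includes cycling.

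1. Record dry masses, then submerge the pieces in excess deionized water for seven days.
2. Follow spare pieces by daily weighing. Hydrophilic films may still be gaining, in which case compare at a fixed, stated time.
3. Seal hermetically, then heat, cool and heat between −60 and 60 °C at 5 °C/min.
4. On the next cooling, integrate from about −40 to −50 °C, including both parts of a split peak. If nothing is there, extend the soak.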